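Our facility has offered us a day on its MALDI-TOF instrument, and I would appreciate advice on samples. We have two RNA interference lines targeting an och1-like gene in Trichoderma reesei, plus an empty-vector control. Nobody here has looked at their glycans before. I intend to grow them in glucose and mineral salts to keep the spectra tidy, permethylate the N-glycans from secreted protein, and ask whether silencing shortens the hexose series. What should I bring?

Bring samples from a medium in which your control demonstrably makes extended glycans. Silencing cannot reduce a product that is already absent, whatever the detector. In Aspergillus fumigatus, minimal medium leaves Och1-dependent glycans undetectable, while Sabouraud broth brings them out. The inducing ingredient is unknown and Trichoderma may behave differently, so first pilot your control in mineral medium, Sabouraud and another broth. Acquire spectra well above the mass of Man9GlcNAc2.

Then grow all lines in the most promising medium and in mineral medium, and verify knockdown in both. Deal with untidy spectra by using one batch of each medium, avoiding yeast extract and processing sterile medium identically.

If possible, add a rescue line that constitutively expresses a silencing-resistant copy. Accept ions that occur in the control, weaken with silencing, return on rescue and are absent from sterile medium. Ions unique to the rescue line suggest a functional enzyme that your cultures fail to induce. If all lines match, investigate expression and redundant enzymes. Save material for mannosidase digestion, since mass does not reveal linkage.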